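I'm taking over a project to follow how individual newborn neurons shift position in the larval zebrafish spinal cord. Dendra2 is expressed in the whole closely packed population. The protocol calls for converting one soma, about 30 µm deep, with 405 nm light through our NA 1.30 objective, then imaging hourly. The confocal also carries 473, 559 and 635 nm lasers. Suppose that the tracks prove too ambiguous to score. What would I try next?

More frequent imaging is tempting, but it assumes that I start with one marked object. I'm sending light through a thick field of identical labels, and anything that responds to that light alone can respond on the way to the focus or past it.

So the violet beam will mark cells above and below my neuron. If one later slides into view, I could score it as a jump by the original. Turning down the power won't cure this, since a dimmer cone has the same shape.

I would inspect side views taken straight after conversion, and if they show extra red cells, change to primed conversion. This uses a brief blue-induced state that red light then converts, and the double requirement is probably why it stays near the focus. With our objective I needn't install any optics to separate the beams. Gel values suggest a zone 4–8 µm thick, against 12 µm or more for violet.

I'd scan a 4–5 µm circle with both lasers at once, at 2 µs per pixel, using 2 µW of 473 nm and 1 mW of 635 nm at the sample. If a minute gives too little red, I'll scan longer and leave the blue power alone, because raising it bleaches Dendra2.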